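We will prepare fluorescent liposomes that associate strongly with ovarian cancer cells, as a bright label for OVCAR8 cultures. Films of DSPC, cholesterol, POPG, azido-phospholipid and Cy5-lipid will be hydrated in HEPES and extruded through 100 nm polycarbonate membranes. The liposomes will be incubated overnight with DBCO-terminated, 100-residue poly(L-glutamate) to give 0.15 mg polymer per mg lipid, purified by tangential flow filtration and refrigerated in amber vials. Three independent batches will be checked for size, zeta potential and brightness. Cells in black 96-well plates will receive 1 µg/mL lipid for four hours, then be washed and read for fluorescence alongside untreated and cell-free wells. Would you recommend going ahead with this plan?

The signal depends on Cy5 staying in the liposomes and the liposomes staying on the cells through washing. Dye loss is a modest concern, since a two-tailed lipid anchor should largely remain in a DSPC and cholesterol bilayer for four hours. Free polymer could compete for binding, but filtration with a suitable cutoff should remove it. Cell-free wells will reveal adsorption to plastic.

Some azides will face inward, beyond the polymer's reach. However, the polymer amounts to roughly 0.7 mole percent of lipid, so a few percent of azido-lipid would suffice. Complete coupling would give, as a rough estimate, 700 chains per liposome, spaced about 7 nm apart.

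The harder question is whether that surface will hold on to cells. Individual contacts between polyglutamate and cell-surface proteins are probably weak, so strong association would require many closely spaced contacts at once. Polyglutamate adsorbed onto a polycation forms a dense, partly neutralised coat suited to this. Chains attached by one end to an already anionic POPG membrane will instead extend into solution as a mobile, hydrated layer, which may repel the negatively charged cell surface. Much of the label could therefore leave in the washes. Size, zeta potential and brightness could all look excellent, and a signal above untreated cells could reflect only ordinary liposome uptake.

Weak association from end-grafting seems more likely than not, although its extent is uncertain, so two changes are advisable. First, replace the click coupling with electrostatic layering, adsorbing poly-L-arginine onto the liposomes and then poly(L-glutamate), with excess polymer removed and charge reversal confirmed after each layer. Second, include uncoated liposomes at matched fluorescence in the cell assay, to establish that the coating actually improves labelling.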